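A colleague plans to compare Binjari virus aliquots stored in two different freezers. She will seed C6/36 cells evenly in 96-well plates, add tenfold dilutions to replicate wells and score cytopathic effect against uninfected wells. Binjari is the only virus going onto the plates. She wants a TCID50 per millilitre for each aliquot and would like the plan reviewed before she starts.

The plan is sound, and C6/36 is a suitable line for it.

Acute Binjari infection does severely damage these RNAi-deficient cells. That becomes a difficulty when someone adds a second virus and interprets its poor growth as superinfection exclusion, since the state of the cells probably contributes to the low yield. It also undermines a comparison of exclusion between these cells and a healthier, RNAi-competent line.

Her plates receive a single virus, and she infers nothing about exclusion. Visible damage is how she will recognise an infected well, so the sensitivity of the cells serves her purpose. There is no reason to move to Aag2, establish persistent cultures or add a viability pilot.

She should titrate both aliquots on the same batch of cells, read them after the same incubation and confirm that the uninfected wells remain healthy. She can then score each well as positive or negative, calculate the 50% endpoint by the Reed–Muench method and correct for inoculum volume. She should go ahead as planned.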